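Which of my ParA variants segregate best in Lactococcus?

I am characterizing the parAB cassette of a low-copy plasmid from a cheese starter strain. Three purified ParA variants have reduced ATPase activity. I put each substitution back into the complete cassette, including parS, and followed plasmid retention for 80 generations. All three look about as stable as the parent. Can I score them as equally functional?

First move each parAB operon onto a compatible low-copy vector, and follow a parS-only plasmid lacking killing systems. Genes expressed beside their centromere can hide substantial defects, even with a constitutive promoter. Tune expression until wild type fully stabilizes the test plasmid, then grow with selection for the supply vector alone. From plasmid-bearing fractions F taken n generations apart, calculate loss as 1 − (Fₙ/F₀)^(1/n). Compare variants with wild type and empty vector. This ranks alleles without estimating natural loss. The evidence comes from mini-F, so compare and report both layouts in Lactococcus.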